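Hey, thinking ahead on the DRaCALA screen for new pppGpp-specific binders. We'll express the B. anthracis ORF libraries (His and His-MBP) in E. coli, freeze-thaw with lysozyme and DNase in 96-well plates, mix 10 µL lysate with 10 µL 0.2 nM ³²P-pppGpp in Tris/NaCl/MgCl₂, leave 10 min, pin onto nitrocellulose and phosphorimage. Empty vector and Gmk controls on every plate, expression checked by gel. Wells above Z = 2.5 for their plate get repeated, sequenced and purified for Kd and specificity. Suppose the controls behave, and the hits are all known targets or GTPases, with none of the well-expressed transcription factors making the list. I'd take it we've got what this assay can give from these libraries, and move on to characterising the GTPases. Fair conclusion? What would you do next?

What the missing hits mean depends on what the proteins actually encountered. Each one met the probe in a crude lysate full of E. coli GTP-binding proteins, many of which also capture pppGpp. Could a selective binder stand out against that? Host proteins raise the signal in every well, and overexpressed GTPases widen the plate's spread. Since Z divides by that spread, a real binder with a modest signal can fall below 2.5 and never be retested.

This matters little with purified proteins, low-background lysates or binders strong enough to clear any cutoff. It matters most with crude lysates, plate-based scoring and plenty of proteins that accept both nucleotides. You have all three, as the GTPase hits would show. Unlabelled GTP should occupy those shared sites while sparing selective ones, so it could expose new hits, although how many is unknown. It would also suppress real targets that bind both, so the pass without competitor remains useful.

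I would not call the libraries exhausted. Rescreen both in full with 100 µM unlabelled GTP as a working concentration, keeping the same volumes and incubation. First confirm on one plate that it lowers the empty-vector and GTPase signals while sparing a known selective binder. Calculate Z separately for each plate and condition, and advance wells above 2.5 in either pass to purification and Kd measurement.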